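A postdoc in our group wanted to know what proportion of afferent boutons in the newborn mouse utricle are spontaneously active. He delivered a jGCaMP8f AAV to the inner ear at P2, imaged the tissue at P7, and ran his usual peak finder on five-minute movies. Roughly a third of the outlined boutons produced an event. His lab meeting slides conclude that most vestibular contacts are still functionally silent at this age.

Repeat the measurement in a transgenic GCaMP6 line, after confirming that it labels these boutons brightly in living tissue. Calling a contact silent requires confidence that its activity would have been seen, and that depends heavily on how much indicator it contains.

Five days after viral delivery, a bouton may be visible in an averaged image yet too faint to reveal modest transients frame by frame. A newer sensor does not guarantee enough light, and dividing by the number of labelled boutons restores none of the lost events.

Match age, preparation, optics and movie length between the two kinds of labelling. Then graph event frequency against resting fluorescence and noise for each bouton. If the transgenic tissue is much busier and the silent viral boutons are mostly faint, detection is the likely problem.

This concern comes from cochlear afferents, where its cause is not settled, and the vector could perform well in the utricle. For now, the slide should say that at least a third of visible boutons were active within five minutes.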